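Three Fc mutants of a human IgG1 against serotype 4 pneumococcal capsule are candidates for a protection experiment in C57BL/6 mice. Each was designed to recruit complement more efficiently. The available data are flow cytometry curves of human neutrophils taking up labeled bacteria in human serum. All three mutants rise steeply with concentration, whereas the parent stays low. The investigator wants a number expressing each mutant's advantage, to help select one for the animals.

Uptake arises when bound antibody activates complement and neutrophils engulf the coated bacteria. Mean neutrophil fluorescence therefore depends on the antibody, its concentration, and the serum.

Fix an uptake level. Let W(s) and M(s) be the parent and mutant concentrations reaching it in serum s. The advantage is A(s) = W(s)/M(s). Nothing requires A(mouse) to equal A(human). A parent that barely works with human complement can work with mouse complement and protect mice. If W falls proportionally more than M, the advantage shrinks. The existing curves give only A(human), so the other ratio must be measured.

1. Use 2.5% C57BL/6 serum, which should suffice with human neutrophils. Raise it only if a positive control barely exceeds background. In parallel, use 2.5% pooled human serum depleted of IgG and IgM.
2. Confirm equal binding, so that differences reflect the Fc. Titrate all antibodies twofold from about 8 µg/mL.
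3. Opsonize the fluorescent challenge strain for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix.
4. Separate the contributions to the signal. For each serum, include no antibody, irrelevant IgG1, and every candidate with heated serum (56°C, 30 minutes), which should abolish complement-dependent uptake. Verify internalization by confocal microscopy.
5. Calculate A within each serum. If the parent never reaches the chosen level, report A > (highest parent concentration)/M. Keep raw values, because setting the parent to one erases its change between sera.
6. Select from the mouse curves, favoring antibodies active in both sera. Judge clinical promise from the human curves, confirming finalists in 5% normal human serum.

A smaller A(mouse) suggests a smaller effect in animals, though the mutant may well remain better. It is not a validated dose ratio, and the evidence covers only one antibody family. Test the prediction by giving the parent at the mutant's dose and about three times higher. Measure bacteremia and survival, since lung counts at 24 hours may miss the difference, and analyze the sexes separately.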